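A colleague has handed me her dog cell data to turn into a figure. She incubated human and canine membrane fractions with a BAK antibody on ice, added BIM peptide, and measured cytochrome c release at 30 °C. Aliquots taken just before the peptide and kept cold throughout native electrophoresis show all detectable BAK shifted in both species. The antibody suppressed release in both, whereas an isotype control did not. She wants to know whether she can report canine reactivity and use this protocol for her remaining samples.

What I need to know is whether the antibody was on its target when the peptide arrived. Cold pre-incubation causes trouble when an ortholog binds slowly and is still largely free at that moment. Activation then outruns binding, and a usable antibody looks weak or inactive. In that situation I would pre-incubate at assay temperature before judging reactivity.

Her native gel settles the matter. The canine BAK was fully shifted before activation, in aliquots that were never warmed. Binding was already complete on ice, so an added warm step has nothing to improve. The release data agree with the gel, and the isotype control argues against a nonspecific effect of adding immunoglobulin.

I will do the ordinary analysis. For each sample, I will divide the supernatant cytochrome c signal by the sum of supernatant and pellet, using equivalent loadings, and plot antibody beside isotype for each species. The legend will say that the antibody inhibits canine BAK after pre-incubation on ice, giving her concentration and incubation time. She can keep her protocol for the remaining samples.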